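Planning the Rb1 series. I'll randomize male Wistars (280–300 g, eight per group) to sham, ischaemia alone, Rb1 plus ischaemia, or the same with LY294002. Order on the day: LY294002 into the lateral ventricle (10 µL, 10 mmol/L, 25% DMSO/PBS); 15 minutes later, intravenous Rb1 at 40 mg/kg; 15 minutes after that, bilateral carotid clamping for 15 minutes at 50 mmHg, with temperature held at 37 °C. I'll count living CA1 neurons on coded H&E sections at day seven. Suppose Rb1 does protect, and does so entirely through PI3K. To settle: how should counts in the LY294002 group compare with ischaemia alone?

LY294002 inhibits PI3K, and ventricular delivery puts it beside the hippocampus before Rb1 arrives. Given adequate inhibition, Rb1 loses its only route to protection. The inhibitor also blocks the neurons' own PI3K survival signalling, which could push counts below ischaemia alone. However, 15 minutes of clamping with hypotension at 37 °C usually kills most CA1 pyramidal neurons by day seven, roughly 80–90%, leaving little room for further loss.

Counts in the LY294002 group should therefore be about the same as with ischaemia alone, perhaps slightly lower. Both groups should fall well below sham and below Rb1 plus ischaemia, with the inhibitor removing the neurons' gain from Rb1.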